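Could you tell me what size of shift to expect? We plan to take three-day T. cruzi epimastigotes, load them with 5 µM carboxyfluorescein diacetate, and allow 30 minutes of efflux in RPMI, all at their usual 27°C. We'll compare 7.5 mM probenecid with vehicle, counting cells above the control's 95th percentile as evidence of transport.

Your readout depends on how far the controls pull away from the treated cells, under conditions picked for keeping a culture going. Healthy growth doesn't guarantee brisk activity of the thing you're blocking, and when that activity is modest, the two distributions overlap.

With export running at 27°C, expect only a few percent of cells above background in your gate. You could easily mistake that for an absence of probenecid-sensitive transport.

The growth temperature is a poor choice for detecting it. At 37°C, something nearer two-fifths is realistic, though strains may differ. Warm controls probably shed dye faster, and altered loading may contribute. Do both loading and efflux at 37°C, keeping a parallel 27°C set to represent the insect host. Stay with 7.5 mM probenecid, add 600 µM indomethacin as a separate treatment, gate each set on its own control, and confirm that the warmed cells are viable.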